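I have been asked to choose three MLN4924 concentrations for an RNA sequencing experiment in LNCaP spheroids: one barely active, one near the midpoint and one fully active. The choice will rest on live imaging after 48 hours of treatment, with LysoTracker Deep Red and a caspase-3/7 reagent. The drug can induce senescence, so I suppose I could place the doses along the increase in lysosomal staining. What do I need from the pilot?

I need to fit a falling curve. Despite the drug's link to senescence, total Deep Red fluorescence in these spheroids declines with dose at two days and closely follows ATP, with a midpoint near 70 nM. Waiting for an increase would make active doses look inactive. Total caspase signal won't rescue the choice, since it can miss an effect at 50 nM that Deep Red detects.

I'll spread the pilot doses well to either side of 70 nM and include vehicle. After treatment, I'll stain with 20 nM dye for about 8 hours and record total intensity, mean intensity and area in separate columns. Then I'll measure ATP in the very wells I imaged and plot total signal divided by ATP against dose.

Smaller spheroids give less total signal, so I mustn't describe the sequencing samples as dying on that evidence alone.

If the ratio drifts, I'll choose doses from ATP and test for senescence or lysosomal effects. If it holds steady, I'll take my three concentrations from the shoulder, midpoint and bottom of the Deep Red decline.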